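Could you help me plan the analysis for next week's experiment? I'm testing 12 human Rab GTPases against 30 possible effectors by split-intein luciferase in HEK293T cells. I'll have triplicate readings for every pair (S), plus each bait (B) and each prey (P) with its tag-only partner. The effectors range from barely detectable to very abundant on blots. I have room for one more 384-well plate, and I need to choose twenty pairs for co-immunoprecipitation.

Spend that plate on about 80 pairs unlikely to bind, mixing your constructs with partners unrelated to trafficking. Cover your whole B × P range and run them alongside everything else. Using just those negatives, regress log S on log(B × P). Subtract the predicted log S from each candidate's observed log S, and take the twenty largest differences.

Don't default to S/(B × P). If your fitted slope is well below one, that ratio removes too much from abundant effectors, and you would waste immunoprecipitations on faintly expressed non-binders.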